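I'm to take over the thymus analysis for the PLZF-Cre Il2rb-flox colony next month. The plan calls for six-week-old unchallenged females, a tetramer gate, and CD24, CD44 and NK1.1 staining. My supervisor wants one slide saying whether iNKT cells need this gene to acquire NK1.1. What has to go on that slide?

Above all, I must measure CD122 itself at every stage from 0 to 3. I'll express it as a percentage of the matching Cre-negative stage, with background taken off both readings. The NK1.1 plots will look normal, as will counts and subsets, however depleted germline knockouts are. But this driver excises Il2rb late, spares some cells and leaves receptor on the others, so those plots can't justify saying "not needed." My slide will pair them with the protein profile and say that NK1.1 acquisition withstands partial CD122 loss.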